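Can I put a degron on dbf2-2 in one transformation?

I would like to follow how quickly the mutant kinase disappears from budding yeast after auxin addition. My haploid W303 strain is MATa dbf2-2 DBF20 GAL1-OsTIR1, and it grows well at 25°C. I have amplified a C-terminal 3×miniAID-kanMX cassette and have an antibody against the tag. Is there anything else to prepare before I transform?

Most people would transform directly and select on G418, and that is right for your strain. Trouble arises when dbf2-2 is the only source of this essential activity. In dbf20Δ cells, either one or three C-terminal miniAID repeats are lethal without induction, so the downstream bypass CDC14-TAB6-1 has to go in first. Your genotype includes DBF20, which supports growth even if the tag disables Dbf2. Select on YPD with G418 at 25°C, confirm the junctions and the temperature-sensitive mutations, and run your western blot time course in galactose plus auxin.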